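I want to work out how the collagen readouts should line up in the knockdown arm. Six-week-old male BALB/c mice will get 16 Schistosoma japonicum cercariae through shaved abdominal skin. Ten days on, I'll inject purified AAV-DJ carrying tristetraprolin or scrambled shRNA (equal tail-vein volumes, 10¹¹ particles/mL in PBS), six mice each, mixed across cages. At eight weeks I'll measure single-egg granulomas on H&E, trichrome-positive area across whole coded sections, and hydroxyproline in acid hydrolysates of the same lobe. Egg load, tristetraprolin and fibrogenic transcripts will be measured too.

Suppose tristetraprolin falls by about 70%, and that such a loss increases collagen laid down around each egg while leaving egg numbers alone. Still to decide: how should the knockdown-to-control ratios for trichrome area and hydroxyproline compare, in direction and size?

I first ask what separates the two groups besides tristetraprolin. AAV could inflame the liver or shift the immune response, but both groups receive the same purified capsid, dose and type of hairpin construct. Assuming 100–200 µl, that is only about 1–2 × 10¹⁰ particles per mouse, given roughly two weeks before egg laying and over six weeks before harvest. To distort the ratio, the preparations would need to provoke substantially different, lasting responses, which I think unlikely.

Next I wonder whether normal liver collagen cancels. Being an additive background, it pulls a ratio towards one. Hydroxyproline includes capsule, vessel and fine sinusoidal collagen, some of which trichrome thresholding misses. By eight weeks of S. japonicum infection, however, egg-driven collagen should dominate. If background is roughly a quarter to a third of control hydroxyproline, an illustrative 50% increase around each egg gives a ratio near 1.35. If background is a tenth of the stained area, and area grows with collagen, trichrome gives about 1.45. That is a modest gap.

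I also need area to track mass. Collagen packed into already blue pixels adds hydroxyproline without adding area, which could shrink or reverse that gap. But granulomas at this stage are still cellular and loosely fibrotic, with room for staining to spread, so I would not expect packing to erase the increase. Sampling whole sections from the same lobe, with unchanged egg numbers, keeps the two measurements reasonably comparable.

I therefore expect both knockdown-to-control ratios to exceed one and be broadly similar, with hydroxyproline per gram probably rising a little less than trichrome area. Six mice per group may not resolve that difference, and exact equality is not required for agreement. The 70% knockdown does not itself set either fold change. Concordant increases at similar eggs per gram would support more collagen per egg, whether or not the H&E granulomas enlarge.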